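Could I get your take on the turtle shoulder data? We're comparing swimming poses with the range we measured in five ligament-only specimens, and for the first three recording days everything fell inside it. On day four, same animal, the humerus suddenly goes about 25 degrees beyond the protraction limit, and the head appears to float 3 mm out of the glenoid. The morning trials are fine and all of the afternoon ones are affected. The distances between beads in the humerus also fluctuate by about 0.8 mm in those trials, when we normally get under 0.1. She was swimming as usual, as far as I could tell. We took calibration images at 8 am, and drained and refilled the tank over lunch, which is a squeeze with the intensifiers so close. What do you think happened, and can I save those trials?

Most likely an intensifier or X-ray source was bumped over lunch, so the 8 am calibration no longer applies. Beads in one bone can't move relative to each other unless they're loose, so that 0.8 mm points to measurement error. The trials are probably recoverable.

To confirm, compare morning and afternoon reprojection errors and bead distances in another rigid body, such as the shell. Errors in both bodies implicate calibration. Fixed objects shifting in one view will tell you which system moved. If only the humerus is affected, check for swapped or loose beads.

I'd try these in order:

- If nothing has moved since, image the calibration object and undistortion grids now, before anyone touches the rig, and reprocess the afternoon. Your 2D tracks should still be usable.
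- If the rig has moved again, check whether a later calibration matches the afternoon geometry.
- Otherwise, re-estimate the moved camera from the CT bead coordinates across many frames. Validate on beads you left out of the fit, since distortion may also have changed.

Accept the correction if bead distances return to about 0.1 mm and the head sits back in the glenoid, and only then judge protraction. If they don't, exclude those trials from the range comparison. In future, recalibrate after every refill and at the end of the day.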